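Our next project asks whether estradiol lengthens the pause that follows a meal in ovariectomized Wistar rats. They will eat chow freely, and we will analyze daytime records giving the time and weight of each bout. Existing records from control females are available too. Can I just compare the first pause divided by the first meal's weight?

Test that ratio first. In freely fed, chow-eating male Wistars during the light phase, gut fullness predicts waits better. Females remain an open question, but the same weakness would distort your comparison.

Measure emptying: if x grams clear in T seconds, k = 2√x/T. From zero after a long pause, update fullness each bout to max(0, √previous fullness − k × seconds since eating/2)² + grams eaten.

Using controls, fit the ratio and all-meal lines with intercepts on meal size and on fullness. Adopt whichever best predicts control animals left out of the fit, favoring simplicity in ties. If none beats guessing the mean interval, report intervals and sizes separately.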